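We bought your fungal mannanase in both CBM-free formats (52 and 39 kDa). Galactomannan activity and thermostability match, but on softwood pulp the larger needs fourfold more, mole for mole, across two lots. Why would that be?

The likeliest explanation is that the 52 kDa form retains the glycosylated linker, while the 39 kDa form is the bare catalytic domain, though I'm inferring that from the sizes. A linker left without its CBM can be a handicap on fibres without affecting soluble galactomannan activity or stability, and two matching lots make a bad batch unlikely. Not every linker does this, so check these possibilities on your pulp.

1. The linker may hold the enzyme on lignin or other surfaces away from the mannan, especially in unbleached or mechanical pulp. Preblocking for an hour with 1 to 5 mg/mL BSA, or adding 0.1% Tween 20, should then narrow the gap.
2. The bulkier form may reach less of the mannan inside fibre pores. This becomes the better bet with fully bleached pulp, and refining may help.
3. If the smaller form is made by proteolysis, residual intact enzyme could flatter it. Check a heavily loaded gel, and repurify if you see a full-length band.

To separate the first two, run both forms at equal molarity with and without BSA, measuring sugar release and the galactomannan activity left in the supernatant. Greater loss of the larger form, relieved by BSA, indicates adsorption. Similar free activity with a persistent yield gap points to access.

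For pulp work, I'd use the 39 kDa form. If you're publishing the comparison, request both formats' domain boundaries and preparation methods, quoting your lot numbers. Show both in any comparison with the full-length enzyme, since using only the larger could exaggerate the CBM's benefit.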